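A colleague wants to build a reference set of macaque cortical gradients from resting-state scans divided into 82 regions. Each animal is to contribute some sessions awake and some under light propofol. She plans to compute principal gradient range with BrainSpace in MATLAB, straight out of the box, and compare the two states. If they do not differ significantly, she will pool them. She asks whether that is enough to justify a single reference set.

In macaque data at this resolution, which states differ significantly depends on the embedding kernel and on density, the share of connections retained. Her settings, normalized angle at 10%, miss the narrowing under light propofol that appears with cosine or denser matrices. Her rule could therefore approve pooling simply because of the software's defaults. Trying other alpha values would give false reassurance, since they leave the conclusions as they are.

She should name her primary analysis now, hold alpha at 0.5, and add three runs: cosine at 10%, normalized angle at 50%, and normalized angle at 90%. For each, she should divide the awake-minus-sedated difference by the scan-to-scan standard deviation within animals. An alternative deserves to be called more sensitive, and prespecified for later data, only if it gives consistently larger effects in the same direction in scans with little motion and well-connected graphs. All four results belong in the documentation.

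A nonsignificant test would not establish equivalence anyway. My recommendation is to drop the pooling rule and keep separate awake and sedated references while she runs the comparison.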